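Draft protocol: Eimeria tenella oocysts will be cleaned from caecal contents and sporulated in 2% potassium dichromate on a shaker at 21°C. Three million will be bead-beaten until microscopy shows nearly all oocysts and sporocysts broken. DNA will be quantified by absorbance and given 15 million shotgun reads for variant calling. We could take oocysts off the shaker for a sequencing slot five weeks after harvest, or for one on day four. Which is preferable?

Comments: The usual fear is that the tough walls will not break, but your microscopy covers that. Less secure is the reliance on a reading that sums all sources of a substance. Anything carried along is then mistaken for the target, as when a seaweed extract's calcium pellet is weighed as alginate despite containing other polysaccharides.

Here the passengers are probably host and bacterial DNA. Day four may offer the better yield and still deliver only around 1× nuclear depth, too little for variant calling. On the modest evidence available, five weeks gives about 9×, probably because the passengers degrade, with no appreciable organellar penalty. Take the later slot.

1. Confirm about 90% sporulation on day three.
2. Continue shaking at 21°C until week five, without freezing.
3. Wash out the dichromate, break with 0.5 mm glass beads and extract.
4. Compare the yield with the expected 1.5 µg, and check the mapped fraction in a shallow pilot.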